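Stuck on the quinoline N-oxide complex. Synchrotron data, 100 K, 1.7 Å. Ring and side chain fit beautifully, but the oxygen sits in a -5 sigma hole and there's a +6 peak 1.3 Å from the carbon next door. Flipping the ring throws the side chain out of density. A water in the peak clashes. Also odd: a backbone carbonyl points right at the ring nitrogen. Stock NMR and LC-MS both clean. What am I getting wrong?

Your crystal probably contains the isomeric 2-quinolone. Its C2 carbonyl explains the peak, and its NH would donate a hydrogen bond to that backbone carbonyl. Quinoline N-oxides rearrange this way in light, with no mass change, and apparently during X-ray collection too, even at 100 K. Clean stock only establishes what went into the drop. Alternatively, the protein selected a trace impurity.

1. Confirm the oxygen's position in an omit map, then refine the NH lactam with fresh restraints. Both difference peaks should vanish.
2. Compare maps from early and late frames. Growth with dose implicates X-rays, but no change is inconclusive.
3. Compare stock, unexposed crystals or drop solution, and a deliberately illuminated aliquot by retention time and UV spectrum, ideally against authentic quinolone.
4. If quinolone predates collection, repeat with repurified compound in the dark. If it persists, suspect a tightly binding trace.

Deposit the species the density supports, and report what you added. Assay both compounds too, since the quinolone's contacts can't explain the N-oxide's potency.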